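What else moves the number? I have been reading about lung cultures, which build surface liquid layers of differing depth. A deeper layer possibly delays nanoparticles on their way across, so the cells beneath get blamed for sluggish transport.

In super-resolution microscopy, a scarce protein appears as scattered dots. The noise probably weakens its correlation with a membrane marker, so simply having more protein can resemble a change in location. Each score seems to carry a passenger.

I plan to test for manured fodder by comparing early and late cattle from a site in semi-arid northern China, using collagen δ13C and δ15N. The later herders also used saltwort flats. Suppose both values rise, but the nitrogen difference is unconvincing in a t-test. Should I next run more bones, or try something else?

My groups differ in a second input, and replication would only measure its contribution more precisely. My equivalent of depth or abundance is C4 intake, so more bones could make saltwort grazing look convincingly like manuring.

I should first work out the natural rise. Wild C4 herbs here average about 2.3‰ above coexisting C3 herbs, roughly 1–5‰ by species. Since other reports are mixed, I will check both on unmanured plots. Then I will multiply my offset by the change in C4 fraction, estimated from δ13C, and subtract it. If the remainder is indistinguishable from zero, I will report that wild forage suffices, without excluding crop fodder.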